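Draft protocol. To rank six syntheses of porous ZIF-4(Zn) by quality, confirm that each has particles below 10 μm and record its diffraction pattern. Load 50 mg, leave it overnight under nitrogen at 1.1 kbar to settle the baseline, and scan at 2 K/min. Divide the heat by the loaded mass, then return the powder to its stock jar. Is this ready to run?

Comments. Oversized crystals that fail to transform would be the usual concern, but the size check excludes them. However, every sample soaks in the same concentrated medium, and quantity can compensate for weak affinity. Ordinary phosphate buffer, for instance, competes with the substrate of the enzyme KPC-2 and makes its efficiency read low.

Here nitrogen enters the pores, so you could mistake exposure damage for poor synthesis. Overnight is enough to create a lastingly different material, far below published collapse limits. The transition rises by tens of kelvin, probably from trapped gas, and much of the mass goes inactive, partly as a dense polymorph. Revise as follows.

1. Rank the syntheses using fresh powder at ambient pressure.
2. Keep exposed powder out of the stock jars.
3. Remeasure its ambient transition, scanning well past 190 K.
4. Quantify its phases above and below the transition before normalising pressure data, and report heats per total and per active mass.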